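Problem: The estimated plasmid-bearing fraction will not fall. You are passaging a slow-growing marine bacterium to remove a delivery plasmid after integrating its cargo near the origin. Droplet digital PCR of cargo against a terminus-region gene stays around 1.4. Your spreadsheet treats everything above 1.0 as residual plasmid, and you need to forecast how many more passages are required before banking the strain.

Suspend the forecast, because unfinished chromosome replication alone could produce this excess. Slow division does not exclude it, as replication may be equally sluggish.

Remeasure cargo against a single-copy gene within 10 kb, outside the homology arms and plasmid. Use λ_cargo/λ_neighbor, with λ = −ln(negative droplets/total droplets). In wild type at the same stage, measure native site/neighbor for your baseline and neighbor/terminus for the bias, which is too poorly characterized to assume.

If cargo/neighbor matches baseline, confirm that backbone is absent and the locus is correct, then stop passaging.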